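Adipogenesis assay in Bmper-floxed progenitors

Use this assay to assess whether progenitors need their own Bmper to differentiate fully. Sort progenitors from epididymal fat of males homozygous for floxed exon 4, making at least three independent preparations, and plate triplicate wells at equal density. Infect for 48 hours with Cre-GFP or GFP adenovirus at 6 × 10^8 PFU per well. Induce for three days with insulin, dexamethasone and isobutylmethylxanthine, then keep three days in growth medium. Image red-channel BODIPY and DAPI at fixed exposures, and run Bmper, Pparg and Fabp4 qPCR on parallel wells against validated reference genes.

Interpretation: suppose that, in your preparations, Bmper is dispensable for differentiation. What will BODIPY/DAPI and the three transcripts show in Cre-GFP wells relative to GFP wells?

The GFP virus controls for infection and GFP expression, leaving two differences between the wells: loss of exon 4 and Cre itself. Strong Cre expression can damage DNA and slow proliferation, and your viral dose is high, so this deserves consideration. To mimic a requirement for Bmper, though, it would have to reduce differentiation appreciably among surviving cells. These progenitors take up adenovirus relatively poorly, are normally induced near confluence, and are scored per nucleus or against reference genes, so modest cell loss should have little effect. Any direct effect of Cre on Bmper expression should be small beside deletion. Fewer nuclei in Cre wells would be a warning, and giving both viruses to wild-type progenitors would settle it.

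Incomplete deletion could also leave enough secreted Bmper to support neighbouring cells. That limits what a negative result proves, but it cannot change the outcome if Bmper is truly dispensable.

Expect Bmper mRNA to fall substantially in Cre-GFP wells, with BODIPY/DAPI, Pparg and Fabp4 all about the same as in GFP wells. Place a Bmper primer within exon 4, because a shortened transcript may persist, and expect some residual signal from unrecombined cells.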